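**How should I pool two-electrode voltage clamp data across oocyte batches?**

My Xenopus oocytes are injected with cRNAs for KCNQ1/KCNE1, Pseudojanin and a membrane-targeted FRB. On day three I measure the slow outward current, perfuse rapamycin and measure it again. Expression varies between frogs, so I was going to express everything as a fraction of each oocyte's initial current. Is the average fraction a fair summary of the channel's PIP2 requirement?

**Accepted answer**

It is fair only if the initial current is intact. Your oocytes have been making a functional phosphatase for days, and it can attack membrane lipids without being recruited. A channel as sensitive as yours may be mostly off before you impale the cell, which a fraction cannot reveal.

From each frog, inject a second set with the phosphatase-dead construct, keeping channel and anchor cRNA amounts identical. Record both sets on the same day, without rapamycin, at a fixed time after impalement. Keep healthy oocytes however small their currents. Subtract the background found in water-injected oocytes and divide by capacitance.

Within each batch and at each voltage, take 1 − (mean density with active enzyme / mean density with dead enzyme). This is the basal inhibition. If it is negligible, pool your fractions and compare them with time-matched dead controls. If it is substantial, present it first, and label the fractions as responses of the leftover current.

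Findings in mammalian cells are inconsistent and oocytes may differ, so run the check before assuming either outcome.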